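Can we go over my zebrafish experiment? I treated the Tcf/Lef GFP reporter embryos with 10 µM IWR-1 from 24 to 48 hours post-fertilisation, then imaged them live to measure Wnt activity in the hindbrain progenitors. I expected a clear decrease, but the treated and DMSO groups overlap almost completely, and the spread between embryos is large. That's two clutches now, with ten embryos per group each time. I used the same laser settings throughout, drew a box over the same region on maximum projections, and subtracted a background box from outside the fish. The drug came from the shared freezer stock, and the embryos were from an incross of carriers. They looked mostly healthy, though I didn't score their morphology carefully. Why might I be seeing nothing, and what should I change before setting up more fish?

My first suspect is GFP persistence. If your line makes stable GFP, protein produced before 24 hours will still be there at 48, even with Wnt inhibited. The quickest test is gfp in situ hybridisation or HCR, or axin2 qPCR, after six to eight hours of treatment. Reduced transcripts point to the readout, while unchanged ones point to the drug.

- If persistence is the problem, measure gfp RNA or switch to a destabilised reporter.
- The incross probably explains much of the spread, since it mixes embryos with one and two transgene copies. Outcross a single carrier, then sort for similar brightness and randomise before dosing.
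- The shared stock may have deteriorated. Make fresh IWR-1-endo and try 10 and 20 µM on dechorionated embryos with matched DMSO. XAV939 or heat-shock dkk1 is a good fallback.
- Maximum projections can let bright neighbouring tissue dominate. Measure mean intensity in matched optical sections through the ventricular zone, taking background from non-transgenic siblings.

Reanalyse your existing stacks first, then pilot old against fresh drug on one clutch. Photograph the embryos and check their stage, since developmental delay can itself alter the signal. Once transcripts fall, scale up to three clutches with about 15 embryos per group, scored blind.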